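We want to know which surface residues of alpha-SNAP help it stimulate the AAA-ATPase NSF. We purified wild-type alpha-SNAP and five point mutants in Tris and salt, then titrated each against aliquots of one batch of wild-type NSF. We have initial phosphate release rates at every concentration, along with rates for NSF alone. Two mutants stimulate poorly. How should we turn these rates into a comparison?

Compare each mutant's titration directly with the wild-type alpha-SNAP titration, using their shared basal rate. The justification follows from how the rates arise.

Each rate depends on the ATPase's sequence, its condition after purification and the partner added. When the ATPase itself is mutated, the first two can change together, because variants respond differently to purification without nucleotide. Brief exposure to ATP need not undo this, so such variants and their wild type should be purified both with and without ADP throughout.

Here, every well contains the same batch of NSF, and the mutations are in alpha-SNAP, which does not bind nucleotide. The ATPase's sequence and history are constant, leaving only the partner to vary. Paired ADP purifications are unnecessary.

Subtract the enzyme-free blank and, if the curves are hyperbolic with partner in excess, fit v = v0 + A[S]/(K + [S]). Here v0 is the basal rate, [S] is the alpha-SNAP concentration, A is the maximal increase and K is the half-maximal concentration. At saturation, fold stimulation is therefore (v0 + A)/v0. Report both rates, their ratio and K, flagging curves that never plateau.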